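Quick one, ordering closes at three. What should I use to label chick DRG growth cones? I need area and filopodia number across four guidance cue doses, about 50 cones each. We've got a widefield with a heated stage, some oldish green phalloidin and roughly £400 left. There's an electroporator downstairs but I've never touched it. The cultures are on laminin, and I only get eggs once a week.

Use phalloidin on fixed cultures. It shows both lamellipodia and filopodia, and 200 cones is easy with fixed coverslips, so skip the electroporator. Old stocks can fade, and a failed stain costs you a week, so order a fresh small vial of green phalloidin, plus 16% methanol-free formaldehyde and antifade mountant if needed. That should fit your budget, but check the total.

Fixation matters most, because filopodia retract or break easily. Leave the medium on and gently add an equal volume of 8% formaldehyde with 8% sucrose in PBS at 37°C. Fix for 15 minutes, rinse gently, permeabilise in 0.1% Triton for 5 minutes, and stain for 30 minutes at the supplier's dilution, often 1:40 to 1:400. Avoid methanol, and never let the coverslips dry.

Image isolated cones with a 60x or 100x oil objective, and measure them blind in Fiji with a fixed filopodium cutoff, such as 2 µm. Run all four doses and a vehicle control in each egg batch, ideally over three weeks.

If you have phase or DIC, photograph a few cones on the heated stage and again after fixing to check that the filopodia survive. Live, unlabelled imaging is also the better choice if you later want to follow the same cone before and after adding the cue.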